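Fluorine-18 labelling is meant to make an amino acid traceable while preserving its handedness. Yet base in the heated reaction can turn some molecules into their mirror images. Releasing the fluoride from its cartridge with a neutral salt helps little, probably because basic ions come off too. A step trusted to do one job can also transform a susceptible molecule.

**Exercise**

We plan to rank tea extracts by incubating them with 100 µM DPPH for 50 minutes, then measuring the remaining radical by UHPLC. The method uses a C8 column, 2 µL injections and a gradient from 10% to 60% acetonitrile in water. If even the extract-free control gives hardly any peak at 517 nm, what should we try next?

**Solution**

Here the susceptible molecule is a radical, and the trusted step is chromatography. On C18, water-rich gradients reduce DPPH to DPPH-H, sometimes abolishing its peak at 1 mM. Suspect this on C8 too, where it would make sound reagent seem spoiled and exaggerate inhibition.

The radiochemist can shield the molecule with bulky protecting groups. We must instead supply enough that the loss matters little. Inject DPPH alone at 0.5, 1, 1.5, 2, 2.5 and 3 mM under the actual method. If the run consumes radical, the ratio of radical (517 nm) to DPPH-H (330 nm) should rise and then flatten. Exclude detector saturation, and work on the flat part. Try 2.5 mM first, scaling up the extracts, but let this column's curve decide.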